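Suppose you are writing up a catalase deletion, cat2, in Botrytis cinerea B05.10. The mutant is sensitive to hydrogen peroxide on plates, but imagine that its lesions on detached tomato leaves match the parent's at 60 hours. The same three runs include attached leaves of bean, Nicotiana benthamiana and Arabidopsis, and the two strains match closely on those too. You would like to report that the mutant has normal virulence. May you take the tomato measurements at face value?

You may, and I want you to see why. There are times when a normal lesion on a cut tomato leaf deserves suspicion. B05.10 mutants impaired in detoxifying reactive oxygen species, above all those without SOD1, can lose little or no virulence there while doing clearly worse on attached bean, N. benthamiana and Arabidopsis. Anyone with only the tomato numbers would need to inoculate attached leaves of several hosts before calling the gene dispensable.

Now look at what was in our three runs. Those attached leaves were already there, infected at the same time, and the mutant kept pace on all of them. Whatever makes detached tomato so forgiving, our conclusion doesn't rest on that assay alone.

Nor should the peroxide plates trouble you. The cat2 mutant really is sensitive in culture and unaffected on all four hosts. Sensitivity on agar need not cost a fungus anything measurable on a leaf.

So present the lesion sizes with their confidence intervals, name the hosts, and report that CAT2 is dispensable for virulence under these conditions.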